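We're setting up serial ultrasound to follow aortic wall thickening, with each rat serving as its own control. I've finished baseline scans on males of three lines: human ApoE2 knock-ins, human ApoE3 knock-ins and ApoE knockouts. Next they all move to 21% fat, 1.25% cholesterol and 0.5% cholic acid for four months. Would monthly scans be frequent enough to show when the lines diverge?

Putting every line on one strong diet is customary, but here it could leave only the ApoE3 rats alive for your first follow-up. Like wild types, they handle it for months. Knockouts can all die unexpectedly within two weeks, evidently from lung edema, and ApoE2 rats can be lost about as quickly with fat emboli.

Run the series on chow if subtle disease is acceptable. Otherwise, screen a milder, cholate-free Western feed in a few rats from both vulnerable lines for four weeks or more. Labs have had differing outcomes, so this local check matters. Look at breathing and movement at least twice each day, and follow lipids from baseline to about day five, then weekly. Discontinue the feed if levels keep soaring, and euthanize for labored respiration. Examine casualties promptly, including frozen lung stained with Oil Red O, and abandon any feed that causes edema or emboli.

Monthly scans are then reasonable, with continued health checks. Include chow animals from each line and finish with aortic root histology, since ultrasound may miss small lesions.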